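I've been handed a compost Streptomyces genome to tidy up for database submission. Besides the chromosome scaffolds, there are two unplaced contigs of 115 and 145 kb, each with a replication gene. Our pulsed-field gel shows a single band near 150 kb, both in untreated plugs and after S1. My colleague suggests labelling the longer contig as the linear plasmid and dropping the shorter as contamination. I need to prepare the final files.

A matching band in two lanes can arise in several ways. A linear plasmid may run in both, a circle may band even without S1, or one plasmid may run in both while a similarly sized circle waits in the well and joins it after S1. The gel therefore gives me a lower limit and no grounds for deleting a contig. The length difference doesn't help either, because linear plasmids can assemble short. The 115 kb contig might even be the visible band.

Before preparing the files, I'll try outward PCR on both contigs and sequence any junctions. Most importantly, I'll make a probe unique to each, check their specificity, and hybridize untreated and S1 lanes on a membrane that includes the wells. If one marks the band throughout and the other shifts from well to band, both plasmids belong in the submission.

For each topology field, I'll use an enzyme that cuts once near the contig's middle. One full-length product supports "circular," and two shorter products support "linear," bearing in mind that a probe may reveal only one arm. Both contigs stay in the working assembly until they are explained.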